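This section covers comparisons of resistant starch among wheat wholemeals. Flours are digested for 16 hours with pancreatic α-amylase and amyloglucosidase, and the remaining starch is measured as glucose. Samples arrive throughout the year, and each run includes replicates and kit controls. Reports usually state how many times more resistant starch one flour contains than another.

1. Record and reserve one α-amylase lot, because changing lots can double a wholemeal reading.
2. Assay identically milled flours together, with at least three biological replicates on a dry-weight basis, so conditions match.
3. Include stored normal and high-amylose wholemeals in every run, because kit controls and purified starch can stay steady while wholemeals shift.
4. Repeat with a second lot before quoting ratios, because flours shift unequally, even when assayed together.
5. If lots disagree, report each and claim only what both support, since the limited evidence cannot identify the accurate one.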